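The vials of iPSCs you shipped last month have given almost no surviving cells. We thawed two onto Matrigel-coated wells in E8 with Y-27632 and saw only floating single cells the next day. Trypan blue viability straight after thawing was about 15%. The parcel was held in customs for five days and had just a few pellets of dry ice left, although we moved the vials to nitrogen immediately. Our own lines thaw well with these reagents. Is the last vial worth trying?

Yes, it is worth one careful attempt, but the odds are poor, so please arrange a replacement with us now. The vials most likely warmed during the customs delay. A few pellets of dry ice may not keep them cold enough, and returning them to nitrogen cannot reverse the damage. Since your own lines thaw well, your reagents and technique are unlikely to be responsible.

Keep the last vial in nitrogen until everything is ready. Thaw it at 37°C until a sliver of ice remains, add about 5 to 10 mL of medium dropwise, and spin at 200 × g for four minutes. Resuspend very gently, leaving any clumps intact, and skip the count. Plate everything into one well of a 24-well plate, or a 12-well plate for a large pellet, because the few survivors will do better close together. Use CloneR or the CEPT cocktail if you can get either, ideally in StemFlex or mTeSR Plus. Otherwise, use E8 with 10 µM Y-27632. Matrigel is fine, although laminin-521 may improve attachment.

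Change the medium gently at 24 hours to remove debris, keep the survival supplement for two to three days, and then feed as usual. Give the well 10 to 14 days before discarding it, as a handful of attached cells can be enough. If you still have the first two wells, keep feeding those too. Should colonies appear, freeze some early and check karyotype and pluripotency markers, since recovery from so few cells can select for abnormal ones. Replacement stock would still be the better basis for long-term work.

Please send us the lot number, tracking details, viability result and any photographs of the parcel, so we can check that lot's recovery record and follow up on the delay. For the next shipment, a liquid nitrogen dry shipper or a courier that replenishes dry ice, with customs paperwork prepared in advance, would be much safer.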